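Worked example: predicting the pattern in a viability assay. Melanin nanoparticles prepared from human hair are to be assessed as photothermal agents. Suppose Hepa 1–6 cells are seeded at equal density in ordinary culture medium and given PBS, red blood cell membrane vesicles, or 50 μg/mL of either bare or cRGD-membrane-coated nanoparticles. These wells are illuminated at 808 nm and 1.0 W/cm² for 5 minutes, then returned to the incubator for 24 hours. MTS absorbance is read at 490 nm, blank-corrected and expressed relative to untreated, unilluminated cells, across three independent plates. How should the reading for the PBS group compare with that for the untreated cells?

Your PBS wells differ from the untreated ones in receiving a little buffer and spending five minutes under the laser, so the question is whether either changes the number or metabolism of the cells a day later.

Heating is the obvious candidate, since 300 J/cm² sounds substantial. However, these wells contain no melanin, and water, phenol red and a cell monolayer all absorb very weakly at 808 nm. Taking water's absorption as roughly 0.02 per centimetre, the medium gains about 6 J/mL, or roughly 1.5 °C with no heat loss. Killing cells within five minutes would take temperatures in the mid-forties or above. Any direct stimulation of metabolism by the light is also likely to be small after 24 hours in ordinary medium.

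Handling doesn't strictly cancel either, because the PBS dilutes the medium and time outside the incubator allows some cooling and pH drift. With a normal vehicle volume and a brief exposure, neither should noticeably affect growth.

You might also wonder about the blank, since melanin absorbs at 490 nm. That could matter in the nanoparticle wells, but neither of the groups you are comparing contains particles. Their backgrounds are essentially the same, so the correction holds.

You should expect the PBS group to read about the same as the untreated cells, close to 100% viability within ordinary assay scatter. That would show that this illumination alone causes no appreciable loss of viability.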